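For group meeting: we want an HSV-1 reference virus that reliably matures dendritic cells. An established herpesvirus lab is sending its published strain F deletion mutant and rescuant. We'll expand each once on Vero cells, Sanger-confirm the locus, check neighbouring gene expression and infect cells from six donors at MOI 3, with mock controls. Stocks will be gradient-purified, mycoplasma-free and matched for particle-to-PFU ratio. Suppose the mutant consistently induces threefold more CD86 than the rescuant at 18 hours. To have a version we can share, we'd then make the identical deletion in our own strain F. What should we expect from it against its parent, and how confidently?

A consistent threefold difference across six donors would be hard to blame on donor variation. Dirty preparations or unequal particle doses could raise CD86, but gradient purification, mycoplasma testing and matched particle-to-PFU ratios largely answer that. Disruption of an adjacent gene is covered by the expression check, and an identical deletion should reproduce such an effect anyway. We would believe the result for the pair we were sent.

Our prediction, though, concerns a newly made virus, and theirs has a history. One expansion on Vero cells adds little, but a published mutant has already been through plaque purification and an unknown number of passages. If the deletion costs it anything in culture, variants that compensate will have been favoured throughout. Our own strain F has meanwhile been propagated separately. Sanger sequencing at the locus says nothing about changes elsewhere in roughly 152 kb.

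It is tempting to say that the rescuant settles this. Assuming it was made from the mutant, it carries the same background changes, so the comparison shows that the deletion matters in that background. It cannot show that the deletion is enough without them. A compensating change might, for example, let the mutant progress far enough in dendritic cells to be sensed, while doing nothing visible once the gene is restored. Our fresh deletion would lack that help. Changes acquired after the rescuant was made would not be controlled at all. These are risks, and we have no evidence yet that either has occurred.

We should expect our mutant to induce more CD86 than its parent, with moderate confidence in the direction and distinctly less in the threefold size. Before building it, we'll sequence the whole genomes of their pair and our parent, since close agreement outside the deletion would strengthen that forecast considerably. We'll offer our version as a reference only after it has outperformed its own parent in the same donor assay.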